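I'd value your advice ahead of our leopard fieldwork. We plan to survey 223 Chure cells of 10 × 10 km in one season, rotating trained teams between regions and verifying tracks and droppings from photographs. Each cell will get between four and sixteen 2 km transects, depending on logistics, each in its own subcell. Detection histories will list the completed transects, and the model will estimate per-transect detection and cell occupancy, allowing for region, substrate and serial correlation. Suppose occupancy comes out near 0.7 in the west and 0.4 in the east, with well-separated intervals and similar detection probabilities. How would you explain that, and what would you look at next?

My first thought is whether unequal walking could create the gap, since logistics may differ between regions. At an illustrative detection probability of 0.3 per transect, four independent transects would find sign in about 76% of occupied cells, and sixteen in nearly all. That would distort raw proportions, but your histories contain only completed transects, so the model already gives less weight to a blank from a lightly surveyed cell. Serial correlation is covered too. To turn 0.7 into 0.4, it would have to overlook more than 40% of occupied eastern cells beyond those it already allows for. That seems unlikely with similar estimated detection, unless short eastern surveys were systematically confined to poor habitat, which a map of transect placement would reveal.

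I also wonder about misidentified sign, especially droppings, or tiger sign in the west. False positives would have to affect about half of the truly empty western cells to lift 0.4 to 0.7. Photographic verification and rotating teams make an error that large and one-sided improbable.

I would read the result as a real regional difference: leopards use considerably more of the western Chure cells during that season. It describes extent of use, without directly giving abundance or a cause. My leading explanation would be more wild prey and better-connected forest in the west, with greater settlement and disturbance in the east. Next I would fit prey sign, forest cover, ruggedness, distance to protected areas, livestock and human pressure as occupancy covariates, and see how much of the regional effect they absorb. Then I would place camera traps in contrasting cells to measure density and prey, and examine conflict and leopard mortality records.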